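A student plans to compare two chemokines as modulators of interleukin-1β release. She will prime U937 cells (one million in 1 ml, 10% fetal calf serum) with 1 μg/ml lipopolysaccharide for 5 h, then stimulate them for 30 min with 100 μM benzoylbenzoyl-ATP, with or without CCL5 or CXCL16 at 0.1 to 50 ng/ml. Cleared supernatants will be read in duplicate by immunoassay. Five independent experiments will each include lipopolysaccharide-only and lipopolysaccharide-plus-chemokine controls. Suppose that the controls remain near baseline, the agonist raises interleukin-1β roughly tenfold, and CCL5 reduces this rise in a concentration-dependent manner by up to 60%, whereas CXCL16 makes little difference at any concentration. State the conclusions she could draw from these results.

Suppose her conclusion proved wrong even though every control behaved. Which step would I suspect? The immunoassay counts interleukin-1β in the supernatant without showing how it got there, so I would first wonder about ruptured cells spilling their contents, including precursor that the assay may partly detect. Her controls without agonist cannot reveal damage that occurs only when it is added.

How much damage would that take? Leakage would have to supply most of the tenfold rise, and CCL5 would have to prevent much of it in a graded way. Thirty minutes with 100 μM benzoylbenzoyl-ATP is a brief, moderate P2X7 stimulus, particularly in serum, so I would not expect wholesale rupture. The quiet controls argue against leakage caused by priming, handling or either chemokine alone. Toxicity from CCL5 is also a poor explanation, because bursting primed cells should raise the signal. A lactate dehydrogenase measurement against a medium blank would help describe the route of release, but I doubt it would overturn the comparison.

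I also wonder whether CCL5 could simply hide the cytokine from the assay. It would have to mask more than half of the rise at no more than about 6 nM, amid abundant serum protein, and I see no reason for it to bind interleukin-1β or the antibodies. That seems remote.

She can conclude that CCL5 inhibits benzoylbenzoyl-ATP-induced interleukin-1β release from primed U937 cells in a concentration-dependent manner, by up to 60%, whereas CXCL16 has little effect between 0.1 and 50 ng/ml. Neither chemokine appreciably triggers release without the agonist. The timing favours an effect on processing or release over one on priming. These data do not identify the receptor or pathway, and CXCL16 might still act on cells with more of its receptor, CXCR6.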